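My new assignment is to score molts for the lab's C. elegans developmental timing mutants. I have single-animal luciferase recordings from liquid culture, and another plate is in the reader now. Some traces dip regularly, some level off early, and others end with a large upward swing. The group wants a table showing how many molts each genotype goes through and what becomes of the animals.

Most people would count the dips and put every upward swing down to a burst vulva. I need to check where each swing falls, though. After the final completed molt, bursting is plausible. In place of an expected dip, it may be a molt that failed to release the pharyngeal cuticle, and I'd be losing a molt while recording a death too soon.

I'll separate those two patterns from normal cycling and clean stops, and flag partial dips as possibly aberrant molts. I'll number events within each trace, since mutant stages can run long.

The current plate matters most. Once the swings appear, I'll stop it and mount worms from identified wells, with normal-trace animals of each genotype. Worms from agar could look perfectly fine. Using Nomarski optics, I'll search the mouth for attached cuticle and the vulva for extruded tissue. The shedding interpretation has little direct evidence behind it, so every genotype gets checked.

My table will distinguish attempts from completions, state the culture conditions, and give minimum counts for animals that really burst.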